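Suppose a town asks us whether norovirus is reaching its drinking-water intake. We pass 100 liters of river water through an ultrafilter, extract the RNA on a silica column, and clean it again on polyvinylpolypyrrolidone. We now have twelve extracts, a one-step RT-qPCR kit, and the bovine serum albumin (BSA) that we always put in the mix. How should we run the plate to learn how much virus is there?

Humic substances concentrate along with viruses, and enough can survive both columns to hide a positive. BSA alone may barely help, gaining a cycle or less. So alongside 400 ng/µL non-acetylated BSA, add T4 gene 32 protein at 25 ng/µL final, in standards too. It probably assists reverse transcription and may recover five cycles or more. Evidence is thin and laboratories disagree, so spike norovirus RNA into extract and clean water, with and without the protein, and see whether the gap in threshold cycles shrinks.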